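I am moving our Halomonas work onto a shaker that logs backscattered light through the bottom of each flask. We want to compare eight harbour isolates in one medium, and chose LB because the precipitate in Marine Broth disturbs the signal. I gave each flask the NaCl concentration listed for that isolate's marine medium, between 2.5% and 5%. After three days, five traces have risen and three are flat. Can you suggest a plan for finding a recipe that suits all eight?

Make your next run unsupplemented LB at 8% NaCl for all eight isolates. The listed concentrations describe growth in marine medium, and Halomonas frequently needs more NaCl in LB. That applies in a flask as much as in a microplate. Most low-salt strains that stall after this switch will grow with extra NaCl, so test it before adjusting minerals or pH.

1. Weigh out 10 g tryptone, 5 g yeast extract and 80 g NaCl per litre. With a premix supplying 10 g NaCl, add only 70 g. Prepare a second batch at 20 g total for isolates that prefer less.
2. Set the shaker to 28 °C or 37 °C, taking whichever lies nearer the recommended temperature.
3. Raise inocula in the medium they will be tested in, alongside marine cultures to show that the stocks are alive. Allow two weeks from the freezer. Give the three flat cultures that long too.
4. Start replicate flasks at OD600 0.05, measured in a cuvette, and take separate baselines for each medium and salt level. Log until the plateau, generally two to six days.
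5. Calibrate backscatter against OD600, or take samples directly, since the sensor may miss early growth. The rate is the slope of ln(OD600) against time over two or more hours of exponential growth.
6. Compare both rate and maximum density for every isolate, including close relatives. Higher salt can give denser cultures without making them faster.
7. Transfer each recovered isolate into a fresh flask of the same broth, and record the base and NaCl level together once it regrows.

Leave anything that fails at its listed level, 2% and 8% in marine medium, and name a missing nutrient only if supplying it restores growth. These starting points rest mainly on microplate turbidity, so let your flask curves decide. One recipe may not suit all eight.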